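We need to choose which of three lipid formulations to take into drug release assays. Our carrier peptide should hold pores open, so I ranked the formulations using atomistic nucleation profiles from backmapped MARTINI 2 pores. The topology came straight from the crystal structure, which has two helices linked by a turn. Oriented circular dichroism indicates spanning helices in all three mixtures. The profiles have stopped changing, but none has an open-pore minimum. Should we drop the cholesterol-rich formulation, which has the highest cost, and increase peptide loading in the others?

Postpone both decisions until you have looked at the peptides inside your pores. Count how many cross the membrane and how many form a U, in frames from before and after backmapping.

The turn you imported lacks helical dihedral restraints, so peptides may have entered folded. Unbending can take microseconds, which means an atomistic profile can stop changing while they remain stuck. That can add tens of kJ/mol and erase the minimum you are seeking. The shift can differ between membranes, so it may not cancel in your ranking.

Rebuild each formulation this way.

1. Declare the whole peptide helical, as your spectra support. This is the decisive change, and atomistic bending remains possible.
2. Track ξ, the smoothed share of transmembrane cylinder slices occupied by water or phosphates. Choose enough slices, 0.2 nm thick in MARTINI and 0.1 nm atomistically, for each flat, bare membrane to give about 0.2.
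3. Starting with peptides bound to one leaflet, reach ξ = 0.7 over 50 ns using 30,000 kJ/mol. Hold for the full 5 µs, particularly with cholesterol. An unlined defect calls for a restart 0.025 higher.
4. Step toward 1 by about 0.1 every 500 ns.
5. Select windows at 0.05 intervals through 0.7, then at 0.025 intervals. Give each 500 ns before backmapping.
6. Collect about 50 ns per atomistic window, restrained at 5,000 kJ/mol through 0.7 and 10,000 thereafter. Remove the initial 10 ns and combine by weighted histograms.
7. Complete three independent preparations and a bare control. Repeat the shape counts, and verify that tilts stabilize and profiles level off as lining starts.

Then rank the formulations again, keeping your hinged results as a separate sensitivity test. Lower energies are not automatically right: this approach rests on one peptide and force-field pairing, and other laboratories' findings are mixed. Check the ranking with a small leakage assay before abandoning a formulation.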